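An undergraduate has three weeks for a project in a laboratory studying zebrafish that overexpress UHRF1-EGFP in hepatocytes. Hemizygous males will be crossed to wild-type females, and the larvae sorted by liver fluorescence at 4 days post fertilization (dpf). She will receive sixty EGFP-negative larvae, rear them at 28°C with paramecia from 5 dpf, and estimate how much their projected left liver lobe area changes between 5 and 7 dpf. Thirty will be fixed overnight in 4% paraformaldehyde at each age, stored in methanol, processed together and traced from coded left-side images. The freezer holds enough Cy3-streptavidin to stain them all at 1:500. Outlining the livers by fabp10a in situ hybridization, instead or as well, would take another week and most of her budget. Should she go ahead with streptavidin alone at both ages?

Streptavidin outlines the liver because hepatocytes are rich in biotin-containing carboxylases, so I need to consider whether anything would move that visible boundary between 5 and 7 dpf without changing the organ. UHRF1 overexpression might alter hepatocyte metabolism and staining, but she is receiving EGFP-negative offspring of hemizygous fathers and wild-type mothers. These should be ordinary wild-type siblings, so that concern falls away.

Yolk and intestine can also give signal. Residual yolk will differ between the ages, but it is largely consumed by 5 dpf, and the left lobe is normally recognizable by its shape and position. Paramecia could add fluorescence at 7 dpf, but they lie within the gut lumen. These sources would worry me if she were summing fluorescence or applying an automatic threshold. They matter much less when she is tracing an anatomical edge.

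Could the switch to feeding make the liver disappear from the stain? Nutrition may change brightness, but these are housekeeping enzymes with covalently attached biotin, and I see no reason for them to vanish over two days in fed larvae. A moderately dimmer lobe still has essentially the same outline. Fixation and methanol can shrink tissue, but both groups get the same treatment and are stained together, and two extra days in methanol should matter little. Coding the images limits tracing bias as far as is practical.

In situ hybridization for fabp10a would establish hepatocyte identity more specifically, but identity is not in question here. It brings its own variation in probe penetration and color development, and would consume a third of her time to measure the same projected area.

I am confident that the simpler method fits this comparison. She should go ahead with Cy3-streptavidin alone at both ages.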